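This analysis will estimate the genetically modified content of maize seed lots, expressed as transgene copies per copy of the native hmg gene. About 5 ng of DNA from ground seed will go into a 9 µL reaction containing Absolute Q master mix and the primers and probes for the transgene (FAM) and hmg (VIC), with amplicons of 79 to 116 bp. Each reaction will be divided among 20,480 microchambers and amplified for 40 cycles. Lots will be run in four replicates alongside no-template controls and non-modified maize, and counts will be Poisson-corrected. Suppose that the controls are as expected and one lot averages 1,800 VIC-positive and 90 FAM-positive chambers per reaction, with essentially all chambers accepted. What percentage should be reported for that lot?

The lot will be reported as about 4.8% transgene copies per hmg copy. Poisson correction, using −20,480 × ln(1 − positives/20,480), gives about 1,884 hmg copies and 90.2 transgene copies per reaction. Competition between the two assays could matter if it kept occupied chambers below the positive threshold. At this loading, however, only about eight transgene-containing chambers will also hold hmg, usually with one copy of each, and 40 cycles are ample for both short amplicons to register. Modest primer or probe interference would likewise dim positives without changing their number. The ratio therefore needs no adjustment and will be given with a confidence interval from the four replicates.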